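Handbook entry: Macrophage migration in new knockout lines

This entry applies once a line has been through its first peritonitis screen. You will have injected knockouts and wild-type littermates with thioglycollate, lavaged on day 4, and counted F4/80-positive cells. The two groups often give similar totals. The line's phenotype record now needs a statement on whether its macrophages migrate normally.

1. Leave the record open, because slower entry and slower exit could cancel, giving normal totals.
2. Randomize fresh day-4 mice of each genotype to intraperitoneal LPS (1.25 µg) or PBS. Count macrophages four hours later, since this short window emphasizes exit.
3. Divide knockout retention (LPS/PBS geometric mean counts) by wild-type retention. Provided wild-type counts fell, values above 1 suggest impaired exit.
4. Always run transwells on LPS-free cells, with and without MCP-1, to test movement directly.
5. Write "normal" only if both assays' confidence intervals fit preset equivalence margins.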